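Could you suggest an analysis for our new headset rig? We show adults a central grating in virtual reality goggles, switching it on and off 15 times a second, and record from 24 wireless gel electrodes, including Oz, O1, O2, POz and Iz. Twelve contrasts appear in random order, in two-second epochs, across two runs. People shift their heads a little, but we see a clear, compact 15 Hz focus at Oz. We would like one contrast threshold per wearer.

Your most consequential choice is the reference. Averaging all 24 electrodes can carry movement and facial artifacts to Oz while leaving its regional background largely intact. A small occipital reference works as a Laplacian, and for a compact focus the noise removed can outweigh the response sacrificed.

1. Inspect the contacts under the strap and repair bad ones, since each reference electrode will carry a fifth of the weight.
2. At every sample, average the five sites you named and subtract that value from all channels. Expect the response to look smaller.
3. Average epochs by contrast and compute amplitude spectra. At 15 Hz, calculate z = (amplitude − noise mean)/noise SD, using six bins per side beyond the adjacent ones.
4. Keep each wearer's single highest-scoring electrode over the top six contrasts.
5. Sort from high contrast to low. Report the final nonsignificant level preceded by at least three of four above 2.33.

I can't vouch for the gain on this hardware. Rerun with the 24-channel average and see which gives higher z-scores, fewer failures and closer runs.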